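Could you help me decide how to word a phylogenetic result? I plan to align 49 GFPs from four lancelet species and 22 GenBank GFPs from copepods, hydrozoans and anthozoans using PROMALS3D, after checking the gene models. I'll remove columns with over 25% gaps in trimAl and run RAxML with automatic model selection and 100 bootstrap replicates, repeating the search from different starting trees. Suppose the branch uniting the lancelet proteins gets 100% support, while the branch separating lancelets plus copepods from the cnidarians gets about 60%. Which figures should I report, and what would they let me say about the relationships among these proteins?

Your RAxML tree will be unrooted, so each figure supports a split among the sampled proteins. The 100% strongly separates lancelet GFPs from the rest, while the 60% only weakly separates cnidarian GFPs from the rest. Calling lancelet and copepod GFPs sisters would also require an independently justified root.

Are 22 outgroup sequences enough? To break up the lancelet group, a missing protein would have to fall inside it. You already cover copepods, hydrozoans and anthozoans, the main other groups known to have GFPs, so additional sequences would most likely join their own relatives. They might shift the deep branch, but you will be treating that as unresolved anyway.

Report both figures, along with the selected model and the number of replicates. You could write: "The 49 lancelet GFPs formed a strongly supported group, distinct from the sampled copepod and cnidarian proteins (100% bootstrap support), consistent with diversification from a single ancestral gene. Deeper relationships remained unresolved, with only about 60% support for the split separating lancelet and copepod GFPs from cnidarian GFPs."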